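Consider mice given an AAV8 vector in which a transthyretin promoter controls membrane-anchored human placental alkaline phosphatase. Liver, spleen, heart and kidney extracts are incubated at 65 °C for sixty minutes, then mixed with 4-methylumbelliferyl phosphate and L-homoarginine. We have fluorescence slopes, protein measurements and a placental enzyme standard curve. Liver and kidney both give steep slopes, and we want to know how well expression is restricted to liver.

Most people would first calculate A = s/(kp), where s is the blank-corrected slope, k is the slope per unit of standard enzyme and p is the protein loaded, and call A expression.

However, any surviving phosphatase can cleave the substrate. Thus A = R + B, where R is reporter and B is that organ's residual endogenous activity. Equating A with R requires negligible B, yet in mouse kidney B can remain large despite heat and inhibitor. Its size is poorly documented, so it must be measured.

Vehicle-treated mice have R = 0. Processing several in parallel therefore gives:

Estimated R = mean A in treated kidneys − mean A in vehicle kidneys.

The standard error is √(SD₁²/n₁ + SD₂²/n₂), using each group's standard deviation and number of mice. Variable background widens the confidence interval and can obscure a small R.

Because a difference between large values is fragile, require staining or reporter mRNA to confirm any excess. Similarly high groups with negative staining indicate background, so exclude kidney and say why. Without controls, the equation has two unknowns and renal expression stays undetermined.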